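Will the effect still be there when you harvest? In mixed stem cell cultures, the strongest differentiation factors change gene expression within a day. The affected cells then grow poorly and are crowded out, so a screen collected several days later can overlook its best candidates.

Seedling roots on rapamycin plates can slow down and then resume normal growth within a day or two, possibly as the drug comes out of solution. Measuring only their final length understates the inhibition. Both assays lose information while the experimenter waits.

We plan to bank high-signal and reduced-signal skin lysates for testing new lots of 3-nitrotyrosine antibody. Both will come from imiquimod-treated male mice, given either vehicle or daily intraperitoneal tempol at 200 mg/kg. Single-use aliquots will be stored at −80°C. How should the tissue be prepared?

This job also depends on capturing a response before it recedes. Tempol is the trigger, like the factor or rapamycin, and returning nitration obscures its effect as overgrowth or recovery does. A next-day harvest would give two high-signal standards, making good antibodies look undiscriminating. Tempol suppresses the signal within 30 minutes, but diseased levels return by 24 hours despite better pathology, possibly through protein replacement.

1. Stagger the final tempol and vehicle injections, matching time since cream application.
2. Euthanise each mouse 30 minutes after injection and snap-freeze its skin.
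3. Homogenise in 2% SDS with protease inhibitors.
4. Verify the difference using about 50 µg per lane, and label aliquots with the interval since dosing.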